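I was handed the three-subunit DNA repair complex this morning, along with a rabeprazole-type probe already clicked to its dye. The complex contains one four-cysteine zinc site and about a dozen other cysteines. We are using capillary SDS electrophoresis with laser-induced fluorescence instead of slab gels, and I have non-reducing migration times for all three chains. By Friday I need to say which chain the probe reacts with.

Ordinarily I would label first and block thiols at the end, but that leaves a disulfide adduct exposed to all those other cysteines. They could strip the dye or pass it to another chain, and the capillary would faithfully report the wrong peak. No later quench would repair that.

I need N-ethylmaleimide (NEM) in the tube throughout. Zinc largely shields its ligands from NEM, yet they still take up probe. Any ligands freed afterwards can then be capped too. Here is my plan.

1. I will thaw the complex on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator.
2. I will mix 10 µL with 10 µL of fresh 40 mM NEM in that buffer and allow 10 minutes at room temperature.
3. With the NEM still there, I will add 10 µL of 3 µM probe and time 2.5 minutes.
4. I will add non-reducing SDS sample buffer at once and run promptly.
5. For negatives, I will use the non-activatable thioether probe, a sample reduced after labelling, and one pretreated with 2.5 mM EDTA plus 1% SDS. Each should lack the peak. Neither NEM nor EDTA alone counts as a negative.

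The support for this is qualitative and comes from gels, so I should compare 0, 1, 10 and 50 mM NEM here and settle on the lowest giving a sharp, selective peak. I will also get intact masses after NEM alone. Each chain's gain divided by 125 Da should roughly match its non-coordinating cysteines. If the zinc ligands prove easy to alkylate, pretreatment is unsuitable.

This much NEM may destroy some sites anyway, so I will report the chain's identity without converting peak area to occupancy. To confirm it, I will request several single-ligand mutants, since one ligand may be dispensable.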